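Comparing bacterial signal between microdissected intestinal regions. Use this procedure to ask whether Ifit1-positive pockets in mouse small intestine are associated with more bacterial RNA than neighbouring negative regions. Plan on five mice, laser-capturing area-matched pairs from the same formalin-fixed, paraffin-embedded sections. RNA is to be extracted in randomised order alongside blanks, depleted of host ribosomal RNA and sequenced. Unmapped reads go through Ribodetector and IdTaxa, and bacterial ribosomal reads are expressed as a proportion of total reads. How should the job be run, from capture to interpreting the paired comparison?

Run the job as planned, treating each mouse as one paired observation. Capture several pairs per animal with clean, RNase-free consumables, matching villus height and distance from the lumen, and pool by region type. Extract with an FFPE kit, use depletion probes that spare bacterial rRNA, and sequence samples and blanks together. Retain the unmapped reads that Ribodetector identifies as ribosomal, classify them with IdTaxa, and divide bacterial counts by total reads. Plot all five positive-to-negative ratios and report their mean log ratio with a confidence interval.

Reagent and paraffin contamination come to mind with such small samples. To create a false enrichment, however, they would have to contribute consistently more to the positive captures. Shared sections, matched areas and randomised extraction make that unlikely, and the blanks show the reagent background. A consistent excess above that background supports an association between pockets and relatively more bacterial RNA, without establishing cause. Ratios near one mean no difference was detected, while samples resembling blanks are below the detection limit.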